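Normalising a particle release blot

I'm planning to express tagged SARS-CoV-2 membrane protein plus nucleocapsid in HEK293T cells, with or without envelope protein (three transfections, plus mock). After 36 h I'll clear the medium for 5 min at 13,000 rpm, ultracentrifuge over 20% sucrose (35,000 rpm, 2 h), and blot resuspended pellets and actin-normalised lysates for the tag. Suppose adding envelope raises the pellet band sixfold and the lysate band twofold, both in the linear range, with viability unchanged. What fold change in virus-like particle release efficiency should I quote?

Let's write efficiency as pellet signal divided by lysate signal. Envelope gives us six times the output from twice the cellular protein, so the ratio rises threefold. Tag detection and fractional pellet recovery should cancel, provided we harvest comparable cultures and load equal pellet fractions. Unchanged viability argues against extra debris.

What might fail to cancel? Exosomes can cross the cushion carrying membrane protein, and our untagged mock cannot reveal that. But if their cargo simply follows expression, it doubles, and we have already divided that out. To explain the result, envelope would have to triple exosomal export per unit of cellular protein. That is possible, but much less likely than its established role in promoting particle assembly. A shared vesicle background would instead make our figure somewhat conservative.

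We might also ask whether the lysate fairly represents total production. It would not if most protein had left the cells, but release in these systems is usually a small fraction, so the approximation should hold.

We should quote about a threefold increase in release efficiency, defined as the pellet-to-lysate ratio of tagged membrane protein relative to the no-envelope condition, and report the sixfold and twofold changes alongside it.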